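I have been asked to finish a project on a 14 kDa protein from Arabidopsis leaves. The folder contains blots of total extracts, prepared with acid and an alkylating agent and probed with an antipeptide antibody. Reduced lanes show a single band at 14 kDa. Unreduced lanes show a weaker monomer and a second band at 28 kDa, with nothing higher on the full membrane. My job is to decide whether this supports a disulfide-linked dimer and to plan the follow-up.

Leaf extracts contain so much Rubisco large subunit that it can pick up nonspecific antibody signal, sometimes more strongly when no reductant is present. I would suspect it first if my extra band ran at about 50–55 kDa. Mine runs at 28 kDa, well clear of that region, so this explanation does not apply and I have no reason to deplete Rubisco.

I can read the blot in the normal way. The upper band is twice the monomer's mass, it disappears on reduction, and the monomer strengthens as it goes. Thiols were trapped during extraction, which argues against a bond formed in the tube. My working interpretation is a disulfide-linked dimer.

I will repeat the paired lanes with independent plants and include the routine knockout control for antibody specificity. Next I will test cysteine-to-serine variants, expecting the upper band to be lost when the linking cysteine is replaced. Mass alone cannot distinguish a homodimer from a partner of similar size, so I will also coexpress two differently tagged copies and see whether the linked species contains both.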